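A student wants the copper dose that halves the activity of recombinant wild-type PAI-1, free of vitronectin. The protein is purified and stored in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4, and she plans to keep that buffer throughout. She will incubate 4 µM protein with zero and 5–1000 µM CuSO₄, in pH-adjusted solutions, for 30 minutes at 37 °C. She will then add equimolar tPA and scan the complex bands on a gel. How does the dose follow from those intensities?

Keeping a storage buffer throughout misleads when it contains high ammonium sulfate. At 250 mM, the salt suppresses copper inactivation and free PAI-1 looks resistant. Her stock and reactions both contain 100 mM, which gives a measurable dose response, so the ordinary calculation applies.

Start with what makes a band. Active PAI-1 traps tPA in a covalent complex. Within the linear range of the stain, the intensity at copper dose c is I(c) = B + kA(c), where B is background, k is signal per unit of complex, and A(c) is the amount of inhibitor still able to form it.

Next, account for the incubation. Let P be the starting active amount and f the fraction that survives 30 minutes without copper. Here f is about three quarters. Define S(c) as survival with copper relative to that copper-free survival. Then A(c) = P × f × S(c), with S(0) = 1.

Subtracting background gives I(c) − B = kPfS(c). For the incubated copper-free lane, I(0) − B = kPf. Dividing one by the other cancels the stain response, the starting amount and the copper-free loss:

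S(c) = [I(c) − B] / [I(0) − B].

An unincubated control would leave f in the ratio and charge that loss to copper. The cancellation also requires equal loading and identical timing, and the midpoint itself depends on the incubation time.

Finally, plot S against log c for the nonzero doses and find where it crosses 0.5. If neighbouring doses c₁ and c₂ give survivals S₁ above and S₂ below one half, interpolate:

log c₅₀ = log c₁ + [(S₁ − 0.5)/(S₁ − S₂)] × log(c₂/c₁).

She can expect roughly 150 µM, comfortably inside her range. She should go ahead in her existing buffer and report c₅₀ as total Cu(II), together with the buffer, temperature and time.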